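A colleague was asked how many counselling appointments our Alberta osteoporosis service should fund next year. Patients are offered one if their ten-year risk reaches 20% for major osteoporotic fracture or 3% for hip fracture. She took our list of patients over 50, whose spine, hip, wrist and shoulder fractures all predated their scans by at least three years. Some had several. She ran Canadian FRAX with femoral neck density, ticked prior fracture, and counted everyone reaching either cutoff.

Review: This budget will probably fall short. The prior fracture box ignores site and number, so some eligible patients score too low even with bone density included. For anyone with at least two low-trauma fractures, excluding skull, neck, hands, ankles and feet, multiply major fracture probability by 1.3 and hip probability by 1.7. For one clinical vertebral fracture, multiply only major fracture probability by 1.3. Leave other single fractures, including hip, unchanged. Then recount the appointments. These factors have only internal validation, so show the original count alongside.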